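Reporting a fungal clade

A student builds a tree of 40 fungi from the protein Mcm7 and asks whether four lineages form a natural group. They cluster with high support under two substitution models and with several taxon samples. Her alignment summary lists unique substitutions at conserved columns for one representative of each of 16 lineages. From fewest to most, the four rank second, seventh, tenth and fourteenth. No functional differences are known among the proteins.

High support can mislead when a group consists of the least diverged sequences in an alignment. Faster lineages are drawn to one another, and the slow ones remain together because they retain ancestral residues. Where that is possible, one ranks divergence independently of the tree, strips away the most divergent sequences in successive rounds, and asks whether the ranking reproduces the group.

Here the alignment summary already answers that question. The four lineages are scattered from nearly the slowest to nearly the fastest, and most of the slow lineages fall outside the group. Sorting by divergence would never assemble these four, either as slow leftovers or as mutually attracted long branches. The counts also use one representative per lineage, so close relatives are not concealing each other's changes. Nor does any known functional difference offer another explanation.

The student should proceed in the ordinary way. She reports the clade with its support values, describes its stability across models and taxon samples, and accepts it provisionally, as she would any relationship inferred from a single gene.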